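Can a stronger insult produce a weaker signal? In fly larvae, a brief pulse of genetically induced killing, followed by recovery, leaves dying cells marked by a stress reporter. With a prolonged pulse they are barely marked, probably because the reporter runs down late in death.

Something similar happens in cultures fused by a fluorescent reporter virus. Fluorescence peaks and then disappears as cells die, although some remain attached and are scored as uninfected. Both signals seem to identify a stage through which cells pass, and to miss those that have gone beyond it.

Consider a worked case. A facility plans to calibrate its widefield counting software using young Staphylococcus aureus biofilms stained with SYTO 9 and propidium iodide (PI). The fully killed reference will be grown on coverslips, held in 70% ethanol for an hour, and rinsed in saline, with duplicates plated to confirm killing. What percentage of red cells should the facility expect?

The reference depends on a sign of injury persisting through prolonged injury. When the material behind such a sign is lost, the most advanced cases test negative. Here, ethanol corresponds to the long pulse or late infection, and PI bound to nucleic acids to the fading reporter. The red count could therefore fall short of 100% even with no survivors, and the facility might distort sound thresholds to force agreement.

The missed bacteria need not go dark, however. SYTO 9 has an additional, unknown target near the membrane, from which PI does not remove it. Cells apparently lacking nucleic acids can remain as green rings, indistinguishable from live cells in widefield. Where extracellular PI is minor, red thus sets a minimum for damage and green a maximum for survival.

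Observations conflict between laboratories, so the size of any shortfall must be measured. Examine the reference's green cells by structured illumination. On a fresh coverslip, image the same cells after DAPI, then PI, then SYTO 9. Empty cells should appear only at the last step, as rings. Record these as damaged before adjusting any threshold.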